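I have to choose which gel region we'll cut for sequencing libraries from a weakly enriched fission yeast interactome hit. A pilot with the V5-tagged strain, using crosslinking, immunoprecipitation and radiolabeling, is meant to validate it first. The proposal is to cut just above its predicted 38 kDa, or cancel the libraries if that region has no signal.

Cancelling on that basis could lose a binder. A minor, slower form can hold the label, though I know this only qualitatively and only for Cyp4. I'll probe the pilot membrane for V5 and check each species against untagged and no-UV lanes. Before treating one as a subpopulation, particularly a faster one, I'll test for cleavage by comparing direct denaturing lysis with a lysate time course. If any species labels convincingly, I'll cut its region and, separately, the main band's, since a blank band may carry poorly labeled RNA.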